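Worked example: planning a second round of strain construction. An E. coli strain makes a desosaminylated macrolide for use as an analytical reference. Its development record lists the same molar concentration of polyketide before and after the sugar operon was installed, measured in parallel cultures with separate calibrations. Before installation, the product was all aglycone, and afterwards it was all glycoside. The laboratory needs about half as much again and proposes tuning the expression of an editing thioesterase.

Compare total moles of polyketide with and without the sugar operon before choosing a target. An absent aglycone peak cannot settle the choice, since installing a sugar pathway sometimes suppresses production so severely that the little remaining is fully converted. A ratio far below one would direct effort toward removing the enzymes that divert the TDP-sugar precursor. In this example, the record puts the ratio at one, so the operon has cost nothing. The laboratory should therefore tune the thioesterase as proposed, test each variant in biological triplicate, and keep whichever makes the most glycoside.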